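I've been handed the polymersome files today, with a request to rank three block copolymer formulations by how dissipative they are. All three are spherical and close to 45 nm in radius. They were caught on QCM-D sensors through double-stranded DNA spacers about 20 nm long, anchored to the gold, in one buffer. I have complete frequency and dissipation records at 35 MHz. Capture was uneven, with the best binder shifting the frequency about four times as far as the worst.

My instinct is to rank by ΔD/|Δf|, but those spacers matter. Elevated particles stay hydrodynamically coupled at very low coverage, making the ratio fall as about |Δf|^−0.15. Fourfold binding alone would make my best binder look nearly 20% less dissipative. Extrapolating to zero would only give me a window-dependent intercept, since the ratio never measurably levels off.

So I need to rank by a in ΔD = a|Δf|^β, with a single exponent.

I'll match the normalization, rezero just before capture, and bin each binding curve on log axes, leaving out the noisy start. Free slopes come first, because the experimental support is from lipid vesicles and I should verify it for polymers. Unless they favour another shared value, I'll set β = 0.85 and average ln ΔD − β ln |Δf| to get ln a.

Then I'll check that ΔD/|Δf|^β stays level and that a survives restriction to the overlapping range. If the slopes disagree, I'll compare ΔD at matched |Δf| instead. My summary will state a, β, units and range, and describe a as an empirical index.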